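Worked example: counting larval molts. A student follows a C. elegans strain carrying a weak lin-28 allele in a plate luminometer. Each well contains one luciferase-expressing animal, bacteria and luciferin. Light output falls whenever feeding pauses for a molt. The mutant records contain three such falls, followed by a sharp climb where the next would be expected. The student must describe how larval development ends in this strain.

Vulval bursting raises the signal, but a climb that substitutes for a dip may instead reflect failure to shed the pharyngeal cuticle. The record alone therefore establishes neither rupture nor death. Collect the recorded animals, including some with normal traces, and examine head and vulva by differential interference contrast microscopy. Agar-grown substitutes may lack the defect entirely. Cuticle still anchored through the mouth plug identifies failed shedding, whereas bursting expels tissue at the vulva. Because anatomical evidence for this interpretation is limited, confirm it in each strain before reporting a defective fourth molt.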